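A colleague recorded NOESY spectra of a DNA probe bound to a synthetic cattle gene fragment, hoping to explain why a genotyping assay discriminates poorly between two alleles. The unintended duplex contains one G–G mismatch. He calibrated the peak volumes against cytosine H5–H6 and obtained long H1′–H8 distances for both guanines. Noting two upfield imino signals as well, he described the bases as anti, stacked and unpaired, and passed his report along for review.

The calibration is the weak point. Because NOE intensity scales as r⁻⁶, a syn contact of 2.5 Å should be about ten times stronger than an anti contact of 3.7 Å. However, opposed guanines often trade syn and anti roles, which can broaden the strong peak until both look anti. The upfield iminos do not establish an open pair either, since iminos bonded to carbonyls also resonate there. The analysis should be redone as follows.

1. Adopt an exchanging Hoogsteen pair as the starting model. Connect the anti imino to the syn O6 and the anti amino group to the syn N7. The syn imino faces solvent.
2. Inspect the spectra for broad aromatic and NOESY peaks and extra iminos from neighboring pairs. Discard distances derived from broadened peaks. With symmetric flanks, the two mismatch iminos represent the two states, and both residues contribute to each. Unequal flanks may favor one orientation.
3. Make the probe with N1-methylguanine at the mismatch. This base cannot donate an imino bond but fits in the syn position, so it traps one arrangement. An 8-bromo substitution is another way to favor syn.
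4. Collect an aromatic carbon–proton correlation spectrum and look for a C8 roughly 4 ppm downfield of helical anti guanines. Confirm that its H1′–H8 NOE approaches the cytosine reference.
5. Compare the imino spectra, because methylation could impose a new structure. The syn imino should vanish while all the others stay nearly in place. Widespread changes mean the analogue may not represent the probe duplex.
6. Calculate each orientation separately, without the shortened C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.

The trapping evidence rests on a few short duplexes near pH 5.4, so the report should call this geometry provisional until his own sample passes these checks.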